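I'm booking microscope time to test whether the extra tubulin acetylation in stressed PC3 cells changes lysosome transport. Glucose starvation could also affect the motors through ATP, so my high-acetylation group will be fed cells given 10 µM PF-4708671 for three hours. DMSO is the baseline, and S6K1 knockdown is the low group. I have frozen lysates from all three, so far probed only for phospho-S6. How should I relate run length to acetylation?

Measure acetylation in those lysates before you book, because your high group is probably a second low group. Using the present labels could reverse your transport conclusion.

Starvation and PF-4708671 both silence S6K1, but starvation strips phosphate from Thr389 while the inhibitor causes it to accumulate. The current explanation is that acetylation relies on a dephosphorylated pool in the cytoplasm, which the inhibitor drains. That mechanism is inferred, and the drug evidence comes from a single line, so let your own blots assign the groups.

1. Compare your conditions on how much S6K1 is present, whether it is active, whether it is phosphorylated and where it sits. Matching phospho-S6 addresses only activity.
2. Add acetylated tubulin, total α-tubulin, phospho-Thr389, total S6K1 and total S6 to your existing blots.
3. Prepare several doses at three hours and several times at 10 µM, with corresponding DMSO samples and a starved culture.
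4. Calculate fold change = (acetylated/total tubulin in treated cells) ÷ (acetylated/total tubulin in controls). There is no standard decrease to borrow.
5. Check the directions. With drug, phospho-S6 and acetylation should go down as phospho-Thr389 goes up, which does not signal failed inhibition. With starvation, both phosphorylation signals should go down as acetylation goes up.
6. Re-express S6K1 in the knockdown to confirm specificity, bearing in mind that S6K2 may soften the phenotype.
7. For high acetylation in fed cells, try an HDAC6 inhibitor and verify the increase, remembering that HDAC6 has other substrates.
8. Plot run length against measured acetylation for each independent culture, keeping treatments identifiable.

Do not attribute a transport change to lost S6K1 catalysis from the drug alone. You would first need to try it in cells lacking S6K1, measure the kinase's nuclear and cytoplasmic distribution, and compare kinase-dead, non-phosphorylatable and phosphomimetic rescues.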